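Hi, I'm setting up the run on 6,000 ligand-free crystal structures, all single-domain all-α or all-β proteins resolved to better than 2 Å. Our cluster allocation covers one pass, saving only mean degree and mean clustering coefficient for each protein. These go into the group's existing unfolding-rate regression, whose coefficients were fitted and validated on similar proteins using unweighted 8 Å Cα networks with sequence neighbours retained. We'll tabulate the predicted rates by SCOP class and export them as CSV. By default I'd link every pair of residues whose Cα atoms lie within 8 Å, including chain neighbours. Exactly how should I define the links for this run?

We have one pass and will keep only two numbers per protein, so we can't rebuild the networks afterwards. Those numbers feed fixed coefficients, which means we need to ask what could differ between our networks and the ones used for the fit.

We might be tempted to drop chain neighbours, since consecutive Cα atoms sit about 3.8 Å apart and are linked whatever the fold. But removing even those links lowers mean degree by almost exactly two and destroys many triangles, so both inputs would shift while the coefficients stayed put. Weighting the links or changing the cutoff would create the same kind of mismatch. The default avoids it.

Next we look at the comparison between classes. Helices put residues three and four positions apart within 8 Å, whereas sheets draw more of their contacts from distant parts of the chain. Our descriptors will therefore reflect local geometry differently in all-α and all-β proteins. That would matter if we were interpreting degree as long-range connectivity, but we are predicting rates with a regression validated on similar proteins, with those same local contacts included. Any class differences in our table will simply be differences in predicted rate.

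Could the structures themselves introduce a difference? At better than 2 Å resolution, Cα coordinate errors are typically a few tenths of an ångström or less, so only pairs very near the cutoff can flip, with little effect on whole-protein means. The proteins are single-domain and ligand-free, so we have no interdomain contacts or bound ligands to make decisions about.

None of these risks gives us a reason to depart from the default. We link every pair of distinct residues in the protein whose Cα atoms lie within 8 Å, with one undirected, unweighted edge per pair and sequence neighbours retained, and run as planned.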